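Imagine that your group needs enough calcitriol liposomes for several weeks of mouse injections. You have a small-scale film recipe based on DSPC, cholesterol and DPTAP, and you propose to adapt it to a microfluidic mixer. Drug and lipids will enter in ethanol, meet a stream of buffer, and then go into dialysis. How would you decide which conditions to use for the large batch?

Most of you would adjust the flow until the particles were small and uniform, check the zeta potential, and label the vial from the drug you pumped in. But consider the recipe you are inheriting. Made by film loading, extrusion and dialysis, those DSPC particles look perfectly respectable and carry about a fiftieth of the starting calcitriol. The same goes for DSPG versions. Put DOPC where the DSPC was, and you keep about three fifths, at nearly the same size and charge.

Will a mixer give those fractions? You have to find out, because it is a different process. Start with a small DOPC run. Measure calcitriol in the feed and dialysed product by reversed-phase HPLC at 252 nm. Since mixing dilutes the feed, multiply each concentration by its volume, then divide drug recovered by drug supplied.

Next measure lipid, and test activity against free drug and matched empty particles. Scale up the condition that delivers active drug within the animals' lipid and volume limits, and label every lot with its measured content.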